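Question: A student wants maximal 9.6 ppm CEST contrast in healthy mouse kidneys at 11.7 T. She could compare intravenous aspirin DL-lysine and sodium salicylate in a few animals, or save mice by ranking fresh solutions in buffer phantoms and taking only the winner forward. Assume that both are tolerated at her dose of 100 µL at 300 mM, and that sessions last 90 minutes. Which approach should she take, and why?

Model answer: The usual objection to testing both in animals is the high dose, but tolerability is given.

The weakness lies in ranking candidates outside the body when the body turns one into the other. A bench test measures each molecule as supplied, omitting both conversion and transport. Where conversion is rapid, transport may decide the outcome, so the bench ranking can be reversed.

Aspirin's acetyl group replaces the phenolic proton responsible for the signal, and the phantom will therefore favor sodium salicylate. In mice, blood and liver esterases remove that group within minutes. Aspirin also binds albumin less strongly, which might help it reach tissue, though this has not been tested. The screen would discard it for a property that it loses soon after injection.

She should compare them in animals. Reasoning alone cannot name the winner, but in healthy mouse kidneys aspirin DL-lysine gives faster-rising and roughly threefold greater contrast, a ratio that is only approximate. Injecting salicylate itself does not set the upper limit.

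She should dissolve the aspirin salt freshly at about 98 mg/mL, collect a B0 map, unsaturated references and baselines, and give equimolar boluses. She should then alternate ±9.6 ppm for 60–70 minutes and compare baseline-subtracted contrast at 30–40 minutes. Both agents peak then, whereas at 6 minutes both are below 2% and the difference would be missed.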